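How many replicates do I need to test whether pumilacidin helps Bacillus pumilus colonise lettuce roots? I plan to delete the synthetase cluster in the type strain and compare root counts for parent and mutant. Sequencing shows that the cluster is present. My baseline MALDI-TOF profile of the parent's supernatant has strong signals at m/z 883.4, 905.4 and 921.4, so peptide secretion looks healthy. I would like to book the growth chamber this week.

Establish that the parent makes pumilacidin before booking anything. This type strain can carry the cluster without detectable product, for reasons that remain unclear. You could end up comparing two nonproducers and wrongly concluding that the compound is irrelevant, however many replicates you use.

Your signals fit bacillibactin and its sodium and potassium adducts. They say nothing about pumilacidin, which remains largely attached to cells.

Grow your parent, some other isolates and a chemically verified producer side by side. Use LB, tryptic soy and glucose–glutamate media, and take samples from roughly 8 through 72 hours. Rinse the cells in 50% acetonitrile with 0.1% trifluoroacetic acid, and analyse rinses and supernatants separately. Look for peaks spaced by 14 Da around m/z 1050–1150, absent from blanks, and confirm them by fragmentation.

If the control is positive but your parent stays negative throughout, check its protein fingerprint, record the nondetection, and choose a producing isolate for the deletion. Trace production cannot be excluded, and plates may not predict roots, so test root washes too. Then size the experiment from pilot variability in that isolate.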